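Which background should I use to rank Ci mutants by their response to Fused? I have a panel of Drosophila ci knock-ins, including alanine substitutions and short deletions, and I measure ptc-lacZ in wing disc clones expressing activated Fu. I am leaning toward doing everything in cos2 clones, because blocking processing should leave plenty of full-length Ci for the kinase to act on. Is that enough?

You need both backgrounds, because removing Cos2 can reverse the response. Without Cos2, activated Fu roughly doubles wild-type Ci activity, but variants missing a Fu site cluster stay flat or fall, often by about half. Even hyperactive deletions that respond strongly with Cos2 can fall, so your ranking could put them last.

First check each allele for loss of S218, S286/T294, S1230, S1382 or other reported sites. Make each the only Ci source, with a dose-matched wild-type control. Then measure smo clones and smo cos2 clones, each with and without activated Fu. Divide clone intensity by the anterior-posterior border intensity of wild-type discs from the same experiment. Subtract the value without Fu from the value with it, and test two-sided.

Confirm that wild type rises without Cos2, stain full-length Ci for abundance, and score anterior Engrailed in case ptc-lacZ saturates. Before calling any allele unresponsive, compare its border with and without Fu kinase activity.

Evidence for the reversal is limited and comes from membrane-tethered Fu, so check your deletions against point mutants.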